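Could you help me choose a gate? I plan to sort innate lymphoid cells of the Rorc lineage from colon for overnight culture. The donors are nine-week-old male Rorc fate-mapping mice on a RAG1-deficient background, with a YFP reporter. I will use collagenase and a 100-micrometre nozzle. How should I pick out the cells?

Whenever markers stand in for identity, ask what else could display them. In sex-reversing fetal gonads, for instance, supporting-like cells pass the staining rule intended for granulosa cells and inflate their count.

With this reporter, the usual intruders are αβ T cells that have lowered CD3 and TCRβ. They can make up roughly 40–80% of the gate, which is why mice with T cells need CD5 exclusion.

Your donors cannot rearrange antigen receptor genes, so they have no mature T cells, and that exclusion is unnecessary. Use the ordinary gate. Take live, single, CD45-positive, lineage-negative, CD3-negative, YFP-positive cells, and sort them into cold culture medium.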